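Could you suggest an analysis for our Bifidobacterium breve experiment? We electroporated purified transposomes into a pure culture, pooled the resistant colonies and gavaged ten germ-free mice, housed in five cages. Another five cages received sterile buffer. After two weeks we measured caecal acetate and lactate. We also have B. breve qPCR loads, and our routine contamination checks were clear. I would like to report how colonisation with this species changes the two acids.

A hasty report on a pooled library can credit the intended species with acids that E. coli made. That risk arises when the library is built by conjugation, because the live donor can survive selection and then expand in an empty gut, unseen by qPCR for the recipient. Your transposon went in by electroporation, so there was no donor to carry over. The usual analysis is appropriate.

1. Use the qPCR data to confirm colonisation in each inoculated mouse, and report loads per gram.
2. Convert the acetate and lactate signals to amounts per gram of caecal contents using your calibration standards. Use the same wet or dry basis throughout.
3. Average the animals within each cage, since cage mates are not independent.
4. Compare the groups of cage means with Welch's t-test, taking logarithms if the spread grows with the mean. Give effect sizes with confidence intervals, and adjust for the two tests.

With your routine checks clear, you can describe the differences as effects of colonisation with the B. breve mutant pool.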